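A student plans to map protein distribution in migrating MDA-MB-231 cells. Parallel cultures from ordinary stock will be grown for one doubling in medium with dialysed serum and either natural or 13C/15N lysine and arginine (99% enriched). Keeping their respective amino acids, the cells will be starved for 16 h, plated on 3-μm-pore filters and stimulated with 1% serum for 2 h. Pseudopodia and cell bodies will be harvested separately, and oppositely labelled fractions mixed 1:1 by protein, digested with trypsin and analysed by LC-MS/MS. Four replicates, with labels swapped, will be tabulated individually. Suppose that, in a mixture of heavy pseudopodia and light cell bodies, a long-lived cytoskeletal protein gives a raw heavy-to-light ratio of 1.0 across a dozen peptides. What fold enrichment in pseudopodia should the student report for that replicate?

The obvious reading is that a ratio of 1.0 means equal abundance per microgram in pseudopodia and cell bodies, so there is no enrichment. That requires essentially all the protein from the heavy culture to be heavy.

Here it will not be. The 99% figure describes the amino acids supplied, whereas the cells have had only one doubling to incorporate them. About half of a long-lived protein will be old, light material. Turnover and the further 18 h in label will add some heavy protein, but starved cells grow little, so a rough estimate is 50–65% labelling. The heavy pseudopodia therefore contribute substantially to the light peak.

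Let f be the labelled fraction and E the true pseudopodium-to-body ratio. Assuming that old and new molecules are distributed alike, the heavy signal is proportional to fE and the light signal to (1 − f)E + 1, giving:

H/L = fE / [(1 − f)E + 1].

At 50% labelling, an evenly distributed protein would read 0.33. For the observed ratio of 1.0, E = 1/(2f − 1). This gives about 3-fold enrichment at 65% labelling, 5-fold at 60% and 10-fold at 55%, and it rises without limit as labelling approaches 50%.

Agreement among a dozen peptides does not help, because they all share the same incomplete labelling. The label swap would expose the inconsistency, but would not make this raw ratio correct. Nor would one global normalisation, since proteins turn over at different rates.

The student should therefore report no fold value from this ratio alone. The protein is probably enriched severalfold in pseudopodia, but the amount depends steeply on f. The student should measure f for this protein in unmixed heavy material or, better, repeat the experiment after at least five or six doublings, with incorporation confirmed above about 95%.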